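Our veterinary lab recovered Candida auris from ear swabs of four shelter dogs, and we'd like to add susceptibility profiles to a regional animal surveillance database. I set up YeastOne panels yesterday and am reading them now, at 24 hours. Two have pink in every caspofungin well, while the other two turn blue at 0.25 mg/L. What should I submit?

Submit 0.25 mg/L for the two that changed color, and look underneath the other panels. Wild-type C. auris can keep turning the dye pink while its growth is inhibited. Using a magnifying mirror, find the lowest caspofungin concentration that roughly halves growth relative to the control, whatever its color. Submit that value, labeled as growth-read, or an off-scale value if no well qualifies. Read micafungin and anidulafungin by color, and suspect an FKS1 mutation if either exceeds 0.25 mg/L. This off-label approach has thin supporting evidence, so confirm by reference microdilution.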